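A mycologist would naturally assume that a mutant resembling its parent has lost nothing. But Aspergillus niger makes virtually no sclerotia, its resting bodies, on ordinary plates. Defective mutants stand out only when the parent is induced, for example by detergent in malt agar. The mechanism is unknown.

Similarly, grey mould mutants with poor oxidant defences infect detached tomato leaves almost normally, yet struggle on attached leaves of other plants, possibly because those resist more strongly. In both cases, the convenient test leaves a real difference unexpressed.

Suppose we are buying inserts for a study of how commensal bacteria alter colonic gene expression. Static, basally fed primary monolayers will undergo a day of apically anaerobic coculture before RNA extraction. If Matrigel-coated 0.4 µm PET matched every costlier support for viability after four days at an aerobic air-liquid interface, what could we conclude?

We could conclude only that it suits aerobic culture. That stage is our ordinary plate or tomato leaf, and it understates the support's importance. Under anaerobic coculture, sheets on this membrane can largely die or detach, leaving RNA that reports injury.

Unlike the mycologists, we want to prevent the defect as well as expose it. Use 8 µm PET with a collagen film, because large pores alone prevent confluence. Why the film helps is unproven.

1. Prepare the PET with plasma, aminosilane and glutaraldehyde.
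2. Gel 200 µL of neutralised 1 mg/mL collagen I in a 12 mm mould.
3. Dry at 40 °C for at least five hours, rinse, mount, disinfect and coat with 1% Matrigel.
4. Pilot each donor through anaerobic coculture beside standard inserts, and image the whole membrane.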